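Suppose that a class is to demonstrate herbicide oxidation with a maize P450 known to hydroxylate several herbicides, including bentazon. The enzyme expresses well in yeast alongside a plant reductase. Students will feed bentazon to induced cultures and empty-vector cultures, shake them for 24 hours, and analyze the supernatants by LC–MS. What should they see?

The enzyme is being observed through a living cell. In any such assay, a signal requires that the substrate get in and the product get out, so a capable enzyme can appear idle. This happens with nicosulfuron, which can yield nothing in yeast whose microsomes hydroxylate it, probably because uptake is poor. For that herbicide, one starts with microsomes and NADPH.

Such a failure, however, belongs to a particular pairing of compound and format. The class is using bentazon, which intact yeast carrying a suitable P450 do convert to detectable product. The cells also provide their own NADPH, so preparing membranes would add nothing to the demonstration.

Run the feeding as planned. Expect a hydroxybentazon peak, 16 mass units above the parent, in the P450 cultures, and little or none with empty vector.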